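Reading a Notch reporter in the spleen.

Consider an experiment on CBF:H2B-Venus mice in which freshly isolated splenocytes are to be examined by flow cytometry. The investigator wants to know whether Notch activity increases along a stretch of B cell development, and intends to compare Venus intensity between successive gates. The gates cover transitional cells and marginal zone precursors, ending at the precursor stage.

Low Venus is misleading in mature marginal zone B cells, about half of which are dim despite high Hes1. It is also unsafe to interpret during LPS-driven plasma cell differentiation, where more advanced cells are more often dim at equal division number. This experiment stops before either state. In marginal zone precursors, Venus and the Notch target Hes1 rise together, so the ordinary reading applies. The investigator should compare median Venus across the planned gates and report an increase as rising Notch activity.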